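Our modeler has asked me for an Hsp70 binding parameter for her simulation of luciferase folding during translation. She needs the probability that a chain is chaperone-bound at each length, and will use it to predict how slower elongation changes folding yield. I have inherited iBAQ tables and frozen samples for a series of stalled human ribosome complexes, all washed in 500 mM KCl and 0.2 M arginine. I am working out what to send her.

The standard move would be to take Hsp70 per ribosome and scale it up for wash losses, but that presumes it was on luciferase to begin with. These conditions can pull off most of the 40S, and Hsp70 seems able to occupy the bared 60S surface. That might contribute something like one copy per five ribosomes. Scaling it up would build a purification artifact into every prediction she makes.

So what particles do I have? I'll compute occupancy as iBAQ over mean large-subunit iBAQ and make sure luciferase is around one. A shortage of small-subunit proteins, accompanied by eIF6, would tell me I have largely free 60S with its joining face open.

Then I'll plot Hsp70 and eIF6 against length, checking that the series was purified uniformly and covers both unfolded and folded stages. I'd expect real chain binding to move as sites come out and get buried. Two flat traces would make me suspect the ribosome or tag.

The decision hangs mostly on contacts, so the frozen material goes to crosslinking mass spectrometry. I'll swap the buffer for HEPES, 100 mM KCl and magnesium, without arginine, then react it with 1 mM DSBU for an hour at 25 °C. My database needs the whole ribosome and co-purifying factors as well as luciferase.

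I'll read each link from both sides. Hsp70's lid or substrate-binding domain joined to eL24, far from the exit tunnel, would suggest that the ribosome is the substrate. I also need luciferase links to something, perhaps uL29, before I give any weight to their absence from Hsp70.

If occupancy varies and Hsp70 contacts luciferase, she gets provisional values labeled as measurements on washed complexes. If it is flat with only ribosomal contacts, I'll mark it as probable background and leave her parameter undetermined. I won't send zero, since crosslinks can be missed and this mechanism is inferred from one protein and protocol. We would need milder preparations or measurements in cells.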